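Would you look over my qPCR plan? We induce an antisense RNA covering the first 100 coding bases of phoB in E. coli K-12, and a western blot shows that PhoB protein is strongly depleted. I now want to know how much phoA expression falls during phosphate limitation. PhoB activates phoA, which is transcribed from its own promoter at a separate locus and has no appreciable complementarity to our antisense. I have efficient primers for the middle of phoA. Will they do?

Most people would run that mid-gene pair against a reference gene, and for your question that is the right choice.

Primer position becomes a concern when you measure the very transcript an antisense binds. Signal can vanish at the binding site yet persist further along, so one then uses a product reaching from inside the bound stretch to outside it. Reports of this behaviour conflict, and if you ever assay phoB RNA you should test it by setting such a product beside a downstream one.

Your antisense has nowhere to bind on phoA RNA, however, and phoA is not part of the phoB message. Losing the activator reduces how often phoA is transcribed, which the middle of the gene reports perfectly well. I would proceed as follows.

1. Set up three or more biological replicates of the antisense and empty-vector strains, each with and without inducer.
2. Allow the induction time that depleted PhoB on your blot, and give all cultures the same period in low phosphate. Keep a high-phosphate control to confirm that limitation switches phoA on.
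3. Extract RNA, digest the DNA, and make random-primed cDNA. Carry along reactions lacking reverse transcriptase to expose leftover genomic template.
4. Run your phoA pair and a reference whose level holds steady under both phosphate limitation and induction. Include no-template wells and confirm a single product.
5. Work out ΔCt = Ct(phoA) − Ct(reference), followed by ΔΔCt = ΔCt(induced) − ΔCt(uninduced). Relative expression is 2^(−ΔΔCt). Do your statistics on the ΔCt values.
6. Repeat the calculation for the empty-vector strain, where the answer should be near one.

You can read a decrease specific to the antisense strain as reduced phoA expression. An unchanged value can also be taken at face value, and might mean that the remaining PhoB is sufficient. There is no need to order new primers.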